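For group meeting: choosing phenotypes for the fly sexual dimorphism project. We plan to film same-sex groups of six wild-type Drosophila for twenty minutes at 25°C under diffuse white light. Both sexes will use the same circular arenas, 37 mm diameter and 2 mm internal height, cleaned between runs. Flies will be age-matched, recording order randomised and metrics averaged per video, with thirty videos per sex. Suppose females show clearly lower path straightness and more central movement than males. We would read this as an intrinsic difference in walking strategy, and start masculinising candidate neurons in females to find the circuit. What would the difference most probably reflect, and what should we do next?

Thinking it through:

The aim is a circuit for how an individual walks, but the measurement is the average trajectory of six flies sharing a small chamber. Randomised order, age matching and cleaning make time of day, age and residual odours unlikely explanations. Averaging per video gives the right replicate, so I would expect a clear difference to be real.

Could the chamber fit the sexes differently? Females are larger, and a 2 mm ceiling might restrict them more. How much clearance is there? A standing fly is over a millimetre tall, so a modest size difference takes up much of the spare room. Brushing the lid or struggling to climb the wall could interrupt runs and send females inward, lowering straightness and increasing central movement together. Companions might matter too, but filming flies alone would leave this constraint in place.

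My best reading is that much of the gap could come from the low ceiling distorting female walking more than male walking. With ample headroom, identical arenas would be a fair comparison. Here we risk screening neurons for a difference produced by body size.

Before any masculinisation, I would film both sexes at 2 mm and 3 mm internal height, the latter being an experimentally suggested value that is not proven free of confinement. Keep the diameter and group size fixed, and score edge and centre separately, since whole-arena averages can hide changes. If females shift more and the gap narrows, the ceiling contributed. Only a difference that persists with headroom deserves a circuit search.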